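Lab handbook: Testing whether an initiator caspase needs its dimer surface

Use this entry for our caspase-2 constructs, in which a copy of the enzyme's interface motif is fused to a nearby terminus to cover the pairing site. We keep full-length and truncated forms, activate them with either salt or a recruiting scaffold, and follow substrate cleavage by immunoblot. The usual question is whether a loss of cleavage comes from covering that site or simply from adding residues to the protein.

1. Make a scrambled tail your negative control. Keep the motif's composition, but move its key contact residues out of register. If you can afford just one control, make this one, because it disrupts the whole binding pattern.

2. Treat any dimer-breaking point mutant as a weaker inhibitor until it proves inert. In a symmetric dimer the mutation harms both subunits, but a tail carrying it is held against an intact site and may still abolish activity. The uncapped fraction is 1/(1 + C/K), for effective tail concentration C and untethered dissociation constant K. At an illustrative C of 10 mM, raising K from 10 µM to 1 mM frees only about a tenth of the enzyme.

3. Give every tail the same flexible linker. It must let the native motif reach the site in its normal orientation. Six residues is a reasonable start, but check the distance on your structure.

4. Assay unfused, native-tail and scrambled-tail proteins side by side at equal concentrations. Use the exact form, activator and buffer of the real experiment, since a tail can be harmless in one setting and inhibitory in another.

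5. Repeat this comparison whenever any of those changes. Do not skip it for a stronger dimer or a scaffold, because whatever tightens partner binding may also tighten the hold on the tail.

6. Call the block specific when the native tail inhibits and the scramble matches unfused protein. If a point mutant also inhibits, suspect leftover binding.

7. If the scramble inhibits, test a second scramble and the bare linker. Normal activity in both suggests accidental binding by the first, while inhibition in both suggests fusion damage.

8. Conclude only that the surface matters, since it may bind other partners too. Support for this procedure comes from one scramble in caspase-9, without direct binding measurements, so step 4 is essential for caspase-2.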